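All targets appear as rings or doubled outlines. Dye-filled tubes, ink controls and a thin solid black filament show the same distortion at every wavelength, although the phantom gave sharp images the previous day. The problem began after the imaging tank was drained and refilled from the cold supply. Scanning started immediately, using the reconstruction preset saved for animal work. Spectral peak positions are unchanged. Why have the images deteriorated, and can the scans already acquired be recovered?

The likeliest cause is a speed of sound mismatch, and the scans should be recoverable if the raw channel data were saved. The animal preset assumes warm water, at about 1520 m/s, whereas sound travels at about 1450 to 1465 m/s at 10 to 15 °C. Over a 40 mm path, that misplaces signals by 1.5 to 2 mm, turning even a solid filament into a ring without moving spectral peaks.

To recover the scans:

- Reconstruct the filament from 1430 to 1540 m/s in steps of 10, then refine in steps of 1 to 2 until it collapses to the smallest spot.
- Apply that value to the other targets, checking early and late scans separately because the water was probably warming.
- Repeat any intensity measurements and unmixing, since defocusing alters amplitudes.

If only reconstructed images were kept, rescanning is the reliable option. Let both the tank and phantom reach operating temperature, and check with a thermometer.

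If no single speed focuses everything, the bath and phantom probably differed in temperature, so use a two-speed reconstruction if available. If doubling persists once everything is warm, check for bubbles on the detector or membrane, and for a mount disturbed during draining. Cold tap water releases gas as it warms, so keep degassed, prewarmed water for refills.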